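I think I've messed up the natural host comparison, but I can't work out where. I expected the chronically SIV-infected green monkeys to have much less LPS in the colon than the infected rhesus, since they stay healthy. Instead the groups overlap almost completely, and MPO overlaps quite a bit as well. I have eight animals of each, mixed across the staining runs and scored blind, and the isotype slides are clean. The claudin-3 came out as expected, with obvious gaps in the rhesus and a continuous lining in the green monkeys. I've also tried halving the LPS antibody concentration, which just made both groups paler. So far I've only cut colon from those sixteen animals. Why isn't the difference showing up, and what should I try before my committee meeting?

You probably haven't messed up anything. Even uninfected green monkeys can have as much colonic LPS and MPO as some chronically infected rhesus, despite an intact lining, so these stains can't rank the two species' barriers. Your groups most likely overlap because the rhesus rose while the green monkeys started high and stayed put, which infected animals alone can't show. Your claudin-3 result fits that, and your design makes batch effects or scoring bias unlikely.

I'd return to the original antibody concentration and work in this order:

- Stain uninfected colon from both species, ideally five or more each, matched for segment, age and housing, alongside some of your existing blocks. Pre-infection biopsies would be better still. Expect high signal in green monkeys and low signal in rhesus, though this may vary with colony or diet. Then judge each infected group against its own baseline.
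- Cut mesenteric nodes, axillary nodes and liver from your sixteen, if banked. Similar amounts in the colon can hide a difference in how much escapes, and axillary nodes are the most telling for systemic spread. Expect almost no LPS there in green monkeys, and plenty in at least some rhesus. Plasma sCD14 and LBP are a fallback, best compared within species.
- Rescore your existing slides for lamina propria only, since luminal and crypt bacteria can swamp a difference. Note whether the LPS lies inside macrophages or free beside epithelial gaps. Score claudin-3 as the percentage of epithelial length damaged.
- If uninfected animals stain strongly, check a few with 16S in situ hybridisation or a second bacterial antibody, since clean isotypes don't exclude cross-reactivity of the LPS antibody itself. A weak result needn't mean artefact, though. E. coli staining is typically sparse in green monkeys even where LPS is abundant, and LPS can outlast bacterial RNA.

If uninfected green monkeys are low, the rise may be real, and I'd check the infected animals' records for parasites or other enteric infections before attributing it to SIV.

If time is short, request the uninfected blocks today and rescore while you wait, as even three per species would be informative. Show the committee each animal's values beside the claudin-3 images, and present the result as similar mucosal LPS despite different epithelial integrity, with baseline as the explanation you're testing.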